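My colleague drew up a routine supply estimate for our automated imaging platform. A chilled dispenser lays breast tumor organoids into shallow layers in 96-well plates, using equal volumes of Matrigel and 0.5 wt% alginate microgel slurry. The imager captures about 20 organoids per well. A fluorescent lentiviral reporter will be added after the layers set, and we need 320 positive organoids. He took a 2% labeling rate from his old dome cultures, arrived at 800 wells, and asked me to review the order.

Budget for about 20 wells plus a pilot, and hold the large order. His arithmetic is correct, but his labeling rate comes from the wrong material. Ordinary Matrigel domes nearly exclude lentivirus once set. Blending in dilute alginate microgels at this ratio largely lifts that restriction, even though Matrigel still occupies the spaces between them. Published mesh sizes for bulk alginate are no better a guide.

A reasonable planning fraction is 0.8–0.9. Dividing the target by organoids per well times that fraction gives 320 / (20 × 0.8) = 20 wells at the cautious end.

That fraction has narrow support, from a single organoid type and reporter, so he should verify it on our dispenser. He can add several vector doses above set layers and vary the exposure, with Matrigel-only, suspension-labeled and untreated wells for reference. After a few days, he should score positives through the image stack and recalculate. He should also record how much of each organoid fluoresces. If the analysis requires every cell to be labeled, he should transduce and select before dispensing.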